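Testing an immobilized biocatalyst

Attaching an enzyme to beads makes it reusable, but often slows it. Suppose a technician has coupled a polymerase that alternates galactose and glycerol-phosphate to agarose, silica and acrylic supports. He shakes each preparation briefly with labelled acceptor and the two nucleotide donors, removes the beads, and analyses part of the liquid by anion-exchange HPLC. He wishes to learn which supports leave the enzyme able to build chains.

It is tempting to expect that more phosphate must mean longer retention. For this polymer, that holds only at intermediate and long chain lengths. In short chains, the neutral sugar moves the peak forward about as much as the charged unit moves it back. A slowed catalyst may thus add five complete repeats while its product still emerges with the acceptor.

The appropriate test is electrophoresis. Combine the remaining liquid with the same volume of 2 M sucrose and resolve it on 25% polyacrylamide next to untreated acceptor. Include reactions with soluble enzyme, bare beads, no acceptor and each donor singly. View any fluorescent label first, since very short chains may stain poorly, and then apply Alcian blue and silver. A support preserves activity if it yields a ladder or smear that depends on acceptor and differs from the untreated and single-donor lanes.

Chromatography remains useful for a single transfer or for long polymer. Its blind range is known from only one polymer family and column type, so run known short products on both your column and your gel before trusting a negative.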